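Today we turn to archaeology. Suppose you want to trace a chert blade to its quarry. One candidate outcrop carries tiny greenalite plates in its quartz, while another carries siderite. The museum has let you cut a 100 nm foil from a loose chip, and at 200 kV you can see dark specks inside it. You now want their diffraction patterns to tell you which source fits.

Here, beam damage is your friend. Work gently, and quartz swamps the pattern, even rescattering the speck's beams into extra spots that subtraction misses. But quartz turns glassy sooner than either mineral. So leave a moderately spread beam on the region, watch the quartz spots and those extras disappear, and only then take the pattern you will index. To claim greenalite, find an edge-on plate showing the superlattice near 23 Å as well as 7.2 Å layers, because its relatives have those layers too. Practise on a speck you can lose, since the doses are not established.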